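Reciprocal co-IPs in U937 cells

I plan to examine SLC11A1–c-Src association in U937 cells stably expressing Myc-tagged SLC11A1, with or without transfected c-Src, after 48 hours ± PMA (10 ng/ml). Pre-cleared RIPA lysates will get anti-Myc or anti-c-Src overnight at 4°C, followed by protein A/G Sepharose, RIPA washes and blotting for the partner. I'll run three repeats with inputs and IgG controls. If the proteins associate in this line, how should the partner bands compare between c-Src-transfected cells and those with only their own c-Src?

The amount of partner recovered depends on how much complex forms and how much survives washing. With Myc-SLC11A1 held constant, additional c-Src should drive more of it into complex, unless endogenous c-Src already saturates the available sites. Saturation is unlikely with an overexpressed partner and a typically transient kinase interaction.

The tagged construct could encourage an association that native protein levels would not support. That limits extrapolation to unmodified macrophages, but the question concerns this line, and both groups carry the same construct. It does not alter the predicted comparison.

PMA differentiation can raise endogenous c-Src and also increase expression from viral promoters. Endogenous c-Src would have to dwarf the transfected contribution to erase the difference, which the inputs will reveal. Comparisons should therefore be made within each PMA condition, and a stronger band after PMA should not automatically be read as tighter binding.

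Antibody heavy chain, at roughly 50–55 kDa, runs close to c-Src at 60 kDa and could obscure a faint endogenous band. The IgG lanes will show this, and a light-chain-specific secondary largely removes it. It affects sensitivity without reversing the expected direction.

If the proteins associate, partner bands should be stronger in c-Src-transfected cells in both directions: more c-Src in the anti-Myc precipitate, and more Myc-SLC11A1 in the anti-c-Src precipitate, provided the capture antibody is not limiting. Cells with only their own c-Src should give weaker bands above the IgG background, possibly near the detection limit without PMA. The increase need not be proportional to c-Src expression, and SLC11A1 recovered per unit of precipitated c-Src may fall because much of the added kinase remains unbound. The cleanest comparison is c-Src recovered per unit of precipitated Myc-SLC11A1.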